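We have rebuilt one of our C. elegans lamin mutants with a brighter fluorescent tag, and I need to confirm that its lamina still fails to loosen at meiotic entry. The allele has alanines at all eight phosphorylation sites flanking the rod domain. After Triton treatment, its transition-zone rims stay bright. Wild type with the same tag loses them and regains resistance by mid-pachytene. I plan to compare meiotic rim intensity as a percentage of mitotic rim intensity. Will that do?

Lamin that keeps some phosphorylation can wash out normally even when its movement into the nuclear interior is impaired. That is why a partial mutant with normal extraction needs rim-to-interior measurements in unextracted gonads. Your allele lacks all eight sites and visibly resists Triton, so extraction has already exposed the defect. Go ahead with your plan. Subtract background, calculate the percentage within each gonad, and compare strains using gonads as replicates. Clearly higher retention than in the matched wild type confirms that the rebuilt strain behaves as intended.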